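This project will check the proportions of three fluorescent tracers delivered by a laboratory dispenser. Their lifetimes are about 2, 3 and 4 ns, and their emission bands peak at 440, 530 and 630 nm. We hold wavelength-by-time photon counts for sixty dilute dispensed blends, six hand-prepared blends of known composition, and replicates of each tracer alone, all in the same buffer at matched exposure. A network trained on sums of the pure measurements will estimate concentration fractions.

The choice of scaling depends on what distinguishes the tracers. When spectra nearly coincide, a network trained on summed references can rely on slight spectral differences that real blends fail to reproduce. That case calls for bringing each channel's decay to equal height and removing dim channels. Here the bands lie at least 90 nm apart, so spectral shape is strong evidence of composition, and equalizing channels would throw it away. We will use ordinary whole-matrix normalization.

1. We will subtract background and crop each decay from its peak, keeping 10 ns on a common wavelength and time grid.
2. We will divide each pure measurement by its concentration to obtain P_k. Relative brightness will be retained so that the labels represent concentration fractions.
3. We will reserve some replicates of every tracer for validation.
4. We will generate M = Σ f_k P_k with nonnegative fractions summing to one, covering all compositions and combining different replicates. Validation sums will use only the reserved replicates.
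5. After summing, we will divide each matrix by its single largest value, giving X = M/max(M). This removes overall intensity while preserving the relative heights of the three bands.
6. We will flatten X and train the network to predict the three fractions, stopping when validation error no longer improves.
7. We will process the six hand-prepared blends identically and compare the predictions with their recipes, because synthetic validation cannot establish accuracy on real samples. We will also overlay their spectra and decays on the corresponding sums. Any substantial mismatch will prompt a check of concentrations, background and reabsorption.
8. Once those checks are satisfactory, we will analyze the sixty dispensed blends and report each tracer's fraction alongside its error on the known blends, in percentage points.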